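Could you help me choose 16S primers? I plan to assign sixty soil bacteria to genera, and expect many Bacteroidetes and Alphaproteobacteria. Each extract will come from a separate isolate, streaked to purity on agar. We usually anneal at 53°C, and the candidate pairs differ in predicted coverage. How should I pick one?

Humic inhibitors are the usual worry with soil, but growth on agar leaves them behind. More interesting is your use of one primer pair on diverse sequences, since templates copied together can emerge in altered proportions. In copy-number testing, for example, a primer-site variant can hide one gene copy and lower the count. In whole-soil DNA, even a phylum predicted to be poorly covered can take too many reads, so surveys call for group-specific qPCR and a comparison of weighted scores with simple mismatch counts.

That reversal needs different taxa competing in one tube. Each of yours holds a single organism, with no share to win or lose. Choose a pair with broad database coverage and a nearly full-length product, amplify each isolate, and sequence and classify it as usual.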